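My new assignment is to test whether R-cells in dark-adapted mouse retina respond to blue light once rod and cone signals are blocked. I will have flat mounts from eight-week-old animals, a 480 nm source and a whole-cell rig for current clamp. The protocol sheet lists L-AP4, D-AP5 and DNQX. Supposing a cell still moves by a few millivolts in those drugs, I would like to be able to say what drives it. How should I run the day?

I should add 1 μM ACET to the drugs on the sheet. Without it, R-cells keep some OFF input, which produces a modest hyperpolarization for as long as the light is on and sometimes a burst when it goes off. That input relies largely on GluK1 kainate receptors, and ACET blocks most of it. Otherwise I could end up crediting melanopsin with a rod or cone signal. Labs do not all see the same thing, so I will lay out the recordings to show what each addition does here.

First I will record in control medium, then in 100 μM L-AP4. The depolarization should flip to a hyperpolarization as the hidden OFF input is uncovered. Next come 30 μM D-AP5 and 40 μM DNQX. The transients at onset and offset will shrink a great deal, which could fool me into calling the block complete.

In each solution I will give 15-second steps from about 11 to 13.5 log photons/cm²/s. I will subtract baseline from the voltage over the last five seconds, following the lower envelope so that spikes do not pull the value upward, and look for firing after offset. Leftover OFF input hardly changes with brightness, whereas a melanopsin-like signal should be a slow depolarization that grows with it.

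About ten minutes later I will repeat the series. If healthy cells are flat by then, three drugs and that wait suffice in my preparation. Where a response persists, I will wash in ACET and run the steps again, leaving some other cells in three drugs for just as long to account for slow wash-in and rundown.

Whatever disappears with ACET but persists in those controls, I will report as rod or cone input. Whatever ACET leaves unchanged, I will follow up as coming from another source.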